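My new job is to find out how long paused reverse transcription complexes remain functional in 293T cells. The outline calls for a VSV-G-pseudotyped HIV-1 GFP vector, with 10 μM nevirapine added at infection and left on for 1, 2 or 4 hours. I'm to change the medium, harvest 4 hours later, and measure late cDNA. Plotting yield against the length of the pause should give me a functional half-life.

The 4-hour arm at 10 μM is what catches my eye. Under those conditions, this vector's cDNA synthesis stays suppressed after a medium change, even though nevirapine binds reversibly. My plot would count every missing copy as a dead complex, when some complexes might be intact and still inhibited. That could make the half-life look too short.

There's no settled explanation for the suppression. I do have to take carryover seriously, with the drug at around 100 times its inhibition constant.

So I need recovery curves before I need a half-life. I'll infect parallel wells and end the pulse in two ways, with one medium change or with several washes. Untreated wells will show normal synthesis, and wells left in drug will show the sustained block. From each condition I'll collect DNA 0, 2 and 4 hours after removal for late-product qPCR. I'll put the shorter pauses through the same check.

What matters most is when cDNA starts climbing. An early climb to a lower yield would be compatible with particle decay. A flat trace wouldn't tell me whether the complexes were dead or blocked.

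If the traces are poor, I can wash more, dose lower or pause for less time, without any assurance that these will bring the restart forward. At a lower dose I'd have to confirm that the complexes really are paused, because inhibition varies with concentration and shows more in late products than early ones.

Including decay won't rescue an immediate-restart model, which still overpredicts recovery after this pulse. If mine overshoots, I'll try a lag or a fraction that never restarts. Both are tentative, so I'll test them on a pulse schedule withheld from fitting.

I'll keep the simple medium change if both removals restart promptly, and adopt washes if only they do. If neither does, I'll retest with a weaker or shorter pulse before quoting any half-life.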